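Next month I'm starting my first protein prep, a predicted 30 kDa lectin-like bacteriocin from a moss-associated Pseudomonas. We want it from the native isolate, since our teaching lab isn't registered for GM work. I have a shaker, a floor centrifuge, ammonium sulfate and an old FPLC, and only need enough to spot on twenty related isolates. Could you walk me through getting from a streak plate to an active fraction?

First find a sensitive indicator by overlaying UV-killed producer patches with your isolates. Then grow one colony overnight, dilute 1:100 into 500 mL LB and shake at 25 to 28 °C for 24 hours.

Spin at 10,000 g for 20 minutes and spot 10 µL of filtered supernatant on the indicator. If it's weak, test sonicated cells and a UV-induced culture.

Precipitate the active material with 70% saturated ammonium sulfate in the cold, resuspend in 5 mL and dialyse against 20 mM Tris, pH 7.5. Filtered, this may be all you need.

For cleaner material, run ion exchange (chosen by predicted pI) with a 0 to 1 M NaCl gradient, assaying the flow-through too. Activity that disappears with proteinase K and passes a 100 kDa filter argues against tailocins or phage.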